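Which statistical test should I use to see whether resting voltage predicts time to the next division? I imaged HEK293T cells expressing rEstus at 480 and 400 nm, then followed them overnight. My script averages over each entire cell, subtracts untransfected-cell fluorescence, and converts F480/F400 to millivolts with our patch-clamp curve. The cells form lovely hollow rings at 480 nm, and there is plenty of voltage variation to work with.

Remeasure before testing anything. Those hollow rings can contain voltage-insensitive sensor that shines at 400 nm, making each cell look depolarized by a different amount. Your predictor could therefore partly reflect sensor trafficking. Untransfected cells lack sensor, so subtracting them cannot help.

Trace a thin rim at 480 nm, delete portions touching internal spots at 400 nm, and calculate background-subtracted F480/F400 from those same pixels in both channels. Rebuild your patch-clamp curve that way too. Then relate voltage to division time with Cox regression, censoring cells that never divided.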